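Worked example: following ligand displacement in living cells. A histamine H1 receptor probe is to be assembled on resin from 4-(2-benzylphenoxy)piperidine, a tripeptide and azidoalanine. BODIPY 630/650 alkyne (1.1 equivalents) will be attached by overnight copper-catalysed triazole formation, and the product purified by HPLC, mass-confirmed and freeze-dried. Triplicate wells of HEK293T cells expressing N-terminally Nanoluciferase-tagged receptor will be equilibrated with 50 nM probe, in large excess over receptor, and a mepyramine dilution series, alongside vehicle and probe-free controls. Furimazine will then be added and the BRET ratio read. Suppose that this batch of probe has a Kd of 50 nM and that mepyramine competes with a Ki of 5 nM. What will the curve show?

Following the probe from the resin onwards, my first question is whether the triazole and its bulky dye hinder binding. A linker can change affinity, but your 50 nM Kd belongs to the finished probe, so any penalty is already counted. Unlabelled azide precursor would be an invisible competitor, but the dye changes retention enough that HPLC should remove it, along with copper and free dye.

In the well, the probe can bind receptor, stick to plastic or enter membranes. Receptor binding won't deplete it, given the large excess. Some loss of a lipophilic BODIPY conjugate to surfaces is plausible, but even losing half would only move the mepyramine midpoint from 10 to 7.5 nM. Mepyramine can enter cells too, but their volume is tiny beside that of the medium.

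At the reading, only dye within roughly 10 nm of Nanoluciferase accepts energy, so free probe and most membrane-bound probe go unseen. A little bystander transfer may lift the floor, and intracellular receptors that the probe doesn't reach may narrow the window by adding donor light. Neither should appreciably move the midpoint.

You should therefore see a single descending sigmoid of BRET ratio against log mepyramine concentration, with a Hill slope of about −1. At equilibrium, IC50 = Ki × (1 + [probe]/Kd) = 5 × (1 + 50/50) = 10 nM, a pIC50 of 8.0. The probe occupies half the accessible receptors in vehicle wells and a quarter at that midpoint. About 90% of the specific signal remains at 1 nM mepyramine and about 10% at 100 nM. By 1 µM, the curve levels off at or slightly above the probe-free baseline.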